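Exon arrays are meant to reveal which pieces of a gene's message a cell keeps. Analysts subtract the whole gene's change from each piece's change. But one algorithm overstates whole-gene changes, probably by favouring bright probes, and pieces of increasingly active genes then seem to be discarded.

Cell biologists make a similar adjustment when they divide a protein's output by that of a fluorescent companion. Supplying a scarce transfer RNA, part of the protein-making machinery, can lift both, leaving little apparent effect. In either field, the benchmark takes away more than it should.

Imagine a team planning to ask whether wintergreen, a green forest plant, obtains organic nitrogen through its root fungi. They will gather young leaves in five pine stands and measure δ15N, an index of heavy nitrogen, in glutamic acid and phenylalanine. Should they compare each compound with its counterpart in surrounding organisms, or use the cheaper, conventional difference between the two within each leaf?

The cheaper route has a built-in benchmark, whose every increase counts against the result. Glutamic acid is the signal, like the gene piece or target protein. Phenylalanine stands where the whole gene and fluorescent companion stood.

In animals, it faithfully records the food source. In fungus-fed plants, a small body of evidence puts it 11–20 parts per thousand above the fungus, while glutamic acid is barely altered. The difference then resembles that of a self-feeding plant. Whether wintergreen does this needs checking, since work on green species is preliminary, but its fungal supply could go unnoticed.

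The team should take the first route, collecting several ordinary self-feeding plants and fungal tissue in replicate plots about two metres on a side. If both compounds are clearly heavier in wintergreen than in its neighbours, and phenylalanine shows the greater rise over the fungus, they have support for uptake, which a tracer experiment could then confirm.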